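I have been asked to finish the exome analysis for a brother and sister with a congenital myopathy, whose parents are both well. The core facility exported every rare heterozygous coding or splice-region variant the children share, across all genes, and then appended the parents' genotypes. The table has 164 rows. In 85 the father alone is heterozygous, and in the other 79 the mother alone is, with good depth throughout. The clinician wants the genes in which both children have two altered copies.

Tables like this come from aligning each person's reads and having a caller assign genotypes. The caller sometimes misses a carrier, particularly near homopolymers, where slippage and ambiguous alignment blur the evidence. When that carrier is a parent, the children share a variant that seems to come from nobody, and a filter demanding one allele from each parent throws out the gene. Such variants need a look at the parental reads before anyone rejects them.

Do I have any? The rows were chosen from the children alone, so unassigned variants would still be present. But 85 plus 79 is 164, which means every variant already has a parent. There is no missing parental call to recover, and the ordinary filter will do.

First, I will group the rows by gene and keep genes with at least one paternal and one maternal variant. Where all of a gene's variants come from one parent, they lie on the same inherited copy, so that gene drops out of this search.

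Second, I will form the paternal and maternal pairs within each remaining gene and rank them by population frequency, predicted consequence and relevance to muscle. Genes with no disease association remain eligible.

Third, I will give the leading pairs the usual alignment check for depth, allele balance and strand balance before ordering primers.

Fourth, I will have both variants Sanger sequenced in all four family members. If either might alter splicing, I will request RNA from a tissue that expresses the gene.

Finally, my report will state that this table cannot reveal alleles missed in the children, and that homozygous variants and deletions need their own searches. If no pair survives, those are the places to look next. I can run the filter this afternoon.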